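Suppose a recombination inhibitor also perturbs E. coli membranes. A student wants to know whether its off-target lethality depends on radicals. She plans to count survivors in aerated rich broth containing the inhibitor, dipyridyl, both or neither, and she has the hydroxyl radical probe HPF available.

**Would normal counts with dipyridyl alone validate her test?**

No. In aerobic E. coli, dipyridyl passes that control yet increases killing, DNA breaks and HPF signal with the membrane-active compound SM10.

**When is failure to rescue informative?**

It counts only when dipyridyl restores baseline fluorescence without increasing death. Labs and compounds give different answers, so she must measure both herself.

**What should decide whether reactive oxygen is necessary?**

She should compare aerobic and anaerobic cultures without chelator. If killing persists under verified anoxia with little fluorescence, she should conclude that it is unnecessary.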